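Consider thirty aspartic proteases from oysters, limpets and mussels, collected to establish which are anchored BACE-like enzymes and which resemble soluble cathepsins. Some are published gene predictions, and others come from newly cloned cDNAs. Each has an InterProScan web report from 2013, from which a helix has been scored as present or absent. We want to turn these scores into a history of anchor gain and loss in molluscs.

Begin with how a score arises. A real anchor is reported only if the sequence includes it (C), the predictor runs (R), and the predictor detects it (D). For an anchored protein,

P(reported) = P(C) × P(R | C) × P(D | C and R).

Reading absence as solubility requires all three factors to be near one. Around 2013, however, the middle factor could effectively be zero for exact UniProt matches, without any warning. They probably received stored results, with transmembrane predictions reportedly excluded by licensing. The product is then zero however good the predictor is. Novel sequences escape, producing false evolutionary differences.

It follows that we must first set that factor to one by running TMHMM directly, with SignalP to recognize signal peptides. Alternatively, we disable lookup or break the exact match with one conservative substitution outside the termini, hydrophobic regions and catalytic motifs. We then secure C by checking the ends against transcripts. Only now does absence support "predicted soluble".

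The mechanism is inferred and its frequency unmeasured. To test a service, submit a known UniProt membrane protein with and without a substitution, and see whether only the variant shows helices.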